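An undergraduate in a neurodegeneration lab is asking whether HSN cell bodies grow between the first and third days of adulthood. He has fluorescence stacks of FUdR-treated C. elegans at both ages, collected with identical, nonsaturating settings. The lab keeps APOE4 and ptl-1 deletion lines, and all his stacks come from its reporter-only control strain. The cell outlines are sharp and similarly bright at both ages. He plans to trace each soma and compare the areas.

Question 1. What is the usual way to compare cell bodies, and when is it flawed?

Answer. One outlines the fluorescent soma and measures its area. This misleads when area stands in for damage across APOE4 and ptl-1 genotypes, because the deletion alone produces a larger-looking, dimmer soma without extra internal hatching. Such comparisons call for scoring the proximal axon's path and checking it against egg-laying failure.

Question 2. Does that difficulty affect this project?

Answer. It does not. Every animal belongs to the same control strain, so no deletion or APOE4 transgene can alter one group's appearance. Size itself is the quantity he wants, and the outlines are equally clear at both ages.

Question 3. How should he proceed?

Answer. He should follow his plan. With ages concealed, he traces one soma per worm at its widest focal plane, using a fixed boundary rule, and converts pixels to square micrometers. He then compares ages with Welch's t-test, if the areas are roughly normally distributed, and reports the size difference with its confidence interval.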